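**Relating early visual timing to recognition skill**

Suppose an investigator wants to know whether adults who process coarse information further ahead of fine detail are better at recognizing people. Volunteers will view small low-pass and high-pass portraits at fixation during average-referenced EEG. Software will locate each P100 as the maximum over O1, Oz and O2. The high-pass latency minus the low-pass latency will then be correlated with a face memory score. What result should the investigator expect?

The correlation may be uninterpretable, whatever its size. Small, central high-pass faces can evoke a negative peak at these three electrodes just when the P100 is due. The software still returns a maximum, but it may be a shoulder of the trough or the boundary of the search window. Subtracting a true P100 latency from that time does not measure a processing delay.

A meaningful score starts with measuring both conditions at PO7 and PO8, with no occipital channels mixed in. Plot each condition at all five sites through the N170, since a waveform averaged over conditions can look normal despite a reversal. Confirm that each has a positive lateral peak before the N170. Begin with a shared window of 60 to 140 ms, and widen it for both conditions if either peak reaches or passes an edge.

Even a valid difference has no guaranteed sign. Laboratories disagree on whether the high-pass P100 comes sooner or later, and on whether it is weaker or stronger, so read the order from the recordings. Enter only differences between verified positive peaks into the correlation.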